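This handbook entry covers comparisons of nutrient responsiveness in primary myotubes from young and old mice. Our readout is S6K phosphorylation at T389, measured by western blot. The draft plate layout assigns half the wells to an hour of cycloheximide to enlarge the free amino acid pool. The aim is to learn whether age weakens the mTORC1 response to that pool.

1. Drop cycloheximide from the layout. It prevents renewal of NPRL2, a component of the mTORC1 inhibitor GATOR1, so an apparent age difference in sensing could reflect inhibitor loss. Overexpressed, tagged NPRL2 halves in roughly 15 minutes in human cells.
2. Incubate myotubes without amino acids for 50 minutes to lower baseline signaling. Any serum must be dialyzed, because ordinary serum supplies amino acids.
3. Restore normal medium levels with a warm, pH-neutral amino acid mixture containing glutamine. Leave glucose and serum unchanged, since both affect mTORC1.
4. Harvest 10 minutes later. Compare phospho-T389/total S6K against mock-treated starved wells within each age group, because baselines may differ.
5. When a project requires arrested translation, measure NPRL2, intracellular amino acids and phosphorylation at 0, 5, 10, 15 and 30 minutes, with vehicle controls. Native mouse NPRL2 may last longer, and the effect of its decay on signaling is unproven. Verify the antibody on depleted cells, as detection is difficult.
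6. Label such results as effects of translation inhibition unless amino acids and phosphorylation climb before NPRL2 drops. Even then, loss of REDD1, another unstable inhibitor, may contribute.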